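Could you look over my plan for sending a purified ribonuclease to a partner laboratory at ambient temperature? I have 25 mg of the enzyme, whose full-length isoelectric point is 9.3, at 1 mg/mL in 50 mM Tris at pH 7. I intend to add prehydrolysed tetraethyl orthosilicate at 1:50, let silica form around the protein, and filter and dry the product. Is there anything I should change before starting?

Keep your Tris buffer. It becomes a concern when the whole protein is acidic or near neutral, even if one domain is basic. Such proteins may give next to no filterable solid, and 50 mM glycine at pH 7.4 is then the better starting point. Your enzyme's overall pI is 9.3, so it is positively charged at pH 7 and belongs to the class that the standard recipe suits.

Run the customary 1 mL pilot with a protein-free blank. After an hour, centrifuge at 14,500 × g, wash with water and measure protein in both liquids. Subtract their combined protein mass from the input, then divide by the input to obtain capture.

Provided that is high, process the rest as planned. Use a 0.7 μm glass-fibre filter, check the filtrate for protein, wash, and allow 24–48 hours for drying. The powder should weigh about three times as much as the protein used. Before shipping, confirm recovery and activity on a released portion, observing hydrofluoric acid precautions when using acidified fluoride.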